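When does a small difference conceal a large effect? Consider immune cells crawling through a collagen droplet towards an attractant outside. A control with equal attractant inside and out should give no net movement, yet cells can still creep outward, perhaps because collagen captures some attractant. Deducting that movement discounts the true response.

Or consider infected mice given a drug dissolved in DMSO and polyethylene glycol. These solvents can restrain bacteria and calm inflammation unaided, so the drug is judged against animals that are already partly treated. In each case the yardstick has moved towards the result being sought.

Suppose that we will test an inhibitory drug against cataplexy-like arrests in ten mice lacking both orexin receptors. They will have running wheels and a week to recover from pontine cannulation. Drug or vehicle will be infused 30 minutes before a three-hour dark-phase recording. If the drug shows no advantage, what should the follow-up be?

Here too the comparator is something done to the subject, and it may anticipate the treatment. The implant and infusion stand where the even attractant and the solvents stood. The solvent case is the closer match, since the danger is that little remains to be treated. An effective drug would then appear useless at any dose. Changing solvent may not help, however, because the suspected cause is stress from the procedure.

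Pontine cannulation with vehicle can take arrests from about twelve per session to fewer than one, even with a wheel, whereas intraperitoneal saline preserves them. This rests on little evidence, so assume 5% of the unoperated count and check the design at 2% and 10%. Such rates suit only the detection of large increases. For the follow-up, record fresh mice unoperated, then implanted, then infused with vehicle, to locate the loss. Try longer recovery if it follows surgery, or remote delivery if it follows infusion. Both are untested, so confirm that vehicle counts have risen before giving the drug again.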